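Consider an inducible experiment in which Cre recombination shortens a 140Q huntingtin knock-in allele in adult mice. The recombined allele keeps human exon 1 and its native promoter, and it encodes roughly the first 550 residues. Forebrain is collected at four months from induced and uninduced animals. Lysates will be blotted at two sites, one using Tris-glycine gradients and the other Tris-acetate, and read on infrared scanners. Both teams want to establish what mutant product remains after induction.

Cleavage and incomplete splicing can turn a long allele's output into exon 1-sized protein, which native expression keeps scarce. Seeing it requires both membrane retention and antibody recognition. PVDF can fail at retention, so choose nitrocellulose. Despite the repeat, 1C2 can fail at recognition, so choose mEM48, which detects soluble and aggregated forms.

Migration then depends on repeat length and gel chemistry, giving about 50 kDa on Tris-glycine but potentially 100 kDa on Tris-acetate. Each site therefore needs repeat-matched exon 1 and wild-type controls. Because laboratories' findings conflict, each should also verify the antibody and membrane choices locally.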